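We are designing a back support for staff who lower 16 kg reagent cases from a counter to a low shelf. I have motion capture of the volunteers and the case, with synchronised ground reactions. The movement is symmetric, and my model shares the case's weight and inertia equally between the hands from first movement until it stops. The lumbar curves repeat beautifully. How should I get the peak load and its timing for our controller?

Weight passes gradually between a surface and the hands, so a case that has begun moving may still be partly supported. Your model switches instantly, which makes the first and last quarters of handling unreliable, however repeatable. Peaks can be up to roughly a quarter too large, arriving early at pickup and late at placement.

Tune the controller on measured hand loads. Mount a six-axis load cell in each handle and collect ground reactions alongside. Convert the forces, moments and application points to the laboratory frame using the case markers, then apply them over the entire cycle with the case's mass removed from the model.

Until then, quarter each lowering phase and label its outer peaks unverified. Plot the vertical pelvis residual, the extra force needed to balance the model. Its peak and root-mean-square values should be under 5% of the corresponding net external force values. The peak matters most, because averaging dilutes brief errors.

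Not every laboratory finds the same bias, so overlay measured and modelled results to establish yours.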